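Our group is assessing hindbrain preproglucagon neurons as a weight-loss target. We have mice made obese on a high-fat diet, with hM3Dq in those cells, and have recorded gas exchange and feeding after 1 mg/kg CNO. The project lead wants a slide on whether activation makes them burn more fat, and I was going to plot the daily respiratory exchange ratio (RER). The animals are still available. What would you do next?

RER reflects the proportion of fuel that is fat, so it can fall in an animal that is burning less of everything. At 1 mg/kg, hindbrain activation can cause a torpor-like slowdown that lowers both RER and feeding.

Start by replotting your recordings hourly. Using ml/h, fat oxidation is 1.67 × (VO2 − VCO2) mg/h, and energy expenditure is (3.941 × VO2 + 1.106 × VCO2)/1000 kcal/h. Look for even a brief expenditure trough. For now, the slide should state the dose and that torpor-like suppression remains possible.

The decisive step is to retest reacclimated mice with vehicle and 0.03, 0.1, 0.3 and 1 mg/kg, adding body temperatures before treatment and at 2 and 24 hours. Judge the target at the lowest active dose that reduces neither temperature nor expenditure. Support for 0.03 mg/kg comes from different neurons, so let your series decide, and say so if no dose qualifies. Then compare that dose with vehicle in daytime, with food withdrawn an hour earlier, because smaller meals also lower RER.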